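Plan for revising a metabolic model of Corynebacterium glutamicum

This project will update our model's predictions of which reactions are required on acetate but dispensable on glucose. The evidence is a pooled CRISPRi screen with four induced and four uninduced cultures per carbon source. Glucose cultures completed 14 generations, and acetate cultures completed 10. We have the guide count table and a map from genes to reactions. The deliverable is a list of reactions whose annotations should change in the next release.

Every model edit depends on a valid comparison between screens of different lengths. Log2 fold changes (LFCs) need not grow in proportion to generations. If knockdowns of universally required enzymes plateau, per-generation scores exaggerate their cost in the shorter acetate screen, and we would write false acetate requirements into the model. Delayed knockdown can bias scores the opposite way. Neither replication nor a linear generation covariate reliably prevents this.

**Diagnosis.** Plot glucose LFCs against acetate LFCs for all guides and add a smooth fit. Keep linear scaling if the fit is straight with slope 1.4. Otherwise, correct the counts before mapping anything to reactions.

**Correction.** Express the data as counts per million and remove poorly covered guides. For each carbon source, take a guide's mean uninduced abundance as b. From each induced abundance x and culture generation number m, calculate the strain's doublings, n = m + log2((x + 0.5)/b). Assemble a single matrix with guides in rows and all eight induced cultures in columns, then obtain n* from normalizeBetweenArrays(N, method="cyclicloess") in limma. Convert back with b × 2^(n* − m), scale each sample to its original depth and round. Retain the raw uninduced counts.

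**Testing.** Redraw the plot, because alignment may also remove the overall scale difference. A slope near one calls for a binary exposure variable, whereas a slope near 1.4 calls for generations of induction, set to zero in uninduced cultures. Fit ~ condition * exposure in DESeq2 and test the interaction at adjusted P below 0.05 against a threshold suited to that coding, such as lfcThreshold=1 for the binary variable.

**Model edits.** Map hits to reactions only once interactions center on zero across depletion levels and ribosomal genes are rarely called. Guides at the floor on both substrates support no edit. Evidence for this correction is limited, and it assumes that most similarly depleted guides behave alike on both substrates. Its scores are relative, so declaring a reaction required will need growth measurements on individual mutants.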